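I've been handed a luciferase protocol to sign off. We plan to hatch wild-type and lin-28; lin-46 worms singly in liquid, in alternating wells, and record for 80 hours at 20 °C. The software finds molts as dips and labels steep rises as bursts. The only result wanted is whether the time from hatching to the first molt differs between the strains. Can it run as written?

An automatic label on an indirect signal makes me pause, since two events can share one shape. With this genotype in liquid, a rise replacing the fourth dip can mean that the pharyngeal cuticle failed to shed. The extra light is unexplained, and the software would call it bursting and miss a molt. If we wanted molt totals or causes of death, I'd need to examine heads from the wells.

For that mistake to matter, though, it has to touch the quantity we're comparing. Our interval closes at the first dip, three molts earlier. Some late rises may well be mislabelled, but that can't move a time already recorded.

I'll approve the run unchanged, measure from hatching to the onset of the first dip in each animal, and compare the strains.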